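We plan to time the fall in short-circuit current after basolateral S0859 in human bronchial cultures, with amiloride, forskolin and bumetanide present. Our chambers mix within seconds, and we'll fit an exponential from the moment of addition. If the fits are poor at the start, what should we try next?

Slow mixing is the usual suspect, but your chambers are too quick for that. I'd question treating everything after one inhibitor as its target's response, since any second process it touches enters the same measurement. Catalase, added to remove honey's peroxide, also weakens another antibacterial component, so peroxide gets too much credit.

Your second effect opposes the first, creating a false delay. In these cultures S0859 briefly raises current. This small rise survives CFTR block and is inhibited by CaCCinh-A01, which suggests calcium-activated chloride channels.

Record it in matched inserts with CFTRinh-172, then start your fits after it ends. Alternatively, use the lowest apical CaCCinh-A01 dose that removes it, checking that CFTR current is spared. Subtract the blocked trace only if it returns to baseline, or you may erase real inhibition. These corrections are unvalidated for kinetics, so confirm that the time constant holds when the window starts later.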